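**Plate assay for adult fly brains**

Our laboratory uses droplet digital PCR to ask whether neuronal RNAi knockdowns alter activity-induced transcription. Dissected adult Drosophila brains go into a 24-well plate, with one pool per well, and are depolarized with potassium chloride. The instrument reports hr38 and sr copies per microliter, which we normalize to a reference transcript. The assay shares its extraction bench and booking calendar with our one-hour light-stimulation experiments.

1. Prepare saline with 85 mM KCl, removing as much NaCl as you add KCl. This keeps osmolarity constant.

2. Give each genotype normal-saline wells and a freshly dissected sample. Together they separate the effect of potassium from that of sitting in a plate.

3. **Leave the brains in KCl for 90 uninterrupted minutes.** This step matters most. Induction by KCl lags behind induction by light, and at one hour hr38 has little more than doubled while sr has barely moved. Precise droplet counting cannot recover transcripts that have yet to accumulate.

4. Lyse each well as soon as its time ends, treating saline wells identically. Unequal incubations could masquerade as genotype effects.

5. Inspect hr38 in the control genotype first. A knockdown is hard to judge unless normal induction stands well above the variation between wells. If it is weak, check the logged times before blaming the solution.

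6. When establishing the assay, try 60, 90 and 120 minutes. Support for the exact timing is slim, and expression may still be climbing at 90.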